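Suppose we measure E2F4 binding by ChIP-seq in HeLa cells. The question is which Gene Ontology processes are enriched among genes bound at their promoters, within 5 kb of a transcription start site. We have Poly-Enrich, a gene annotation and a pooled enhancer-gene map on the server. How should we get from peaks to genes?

Start with what a peak records. An antibody recovers DNA fragments associated with the factor, and their reads pile up at a genomic position. That position carries no gene name, so we must supply one.

Far from a start site, the choice is difficult, because an enhancer can act on a gene other than its closest neighbor. An enhancer map supplies links for some such peaks and leaves others unassigned. When distal peaks enter this kind of analysis, the map significantly beats nearest-gene assignment only if the unassigned ones go to their nearest gene.

Here, however, the question is defined by binding within 5 kb of a start site. Every eligible peak already lies beside the promoter being asked about. No distal peak enters, so none can be lost for lack of a link, and enhancer boundaries play no part. The ordinary procedure follows directly.

1. Call peaks against the input control, keep reproducible ones, and remove blacklisted regions, so that the counts reflect credible binding.
2. Confirm that the peaks and annotation use the same genome build, since every assignment depends on distance.
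3. Measure the distance from each peak's midpoint to the closest transcription start site.
4. Retain peaks at 5 kb or less and assign each to that site's gene. Excluding the others is simply what the question requires.
5. Run Poly-Enrich against Gene Ontology with the matching 5 kb locus definition, so that the test considers the same territory as the assignment.
6. Correct for multiple testing, and describe the significant terms as processes associated with promoter binding by E2F4. Binding alone does not show a change in expression.

Nothing in these steps needs a long-range link. Leave the enhancer map on the server and assign the promoter peaks to their nearest genes.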